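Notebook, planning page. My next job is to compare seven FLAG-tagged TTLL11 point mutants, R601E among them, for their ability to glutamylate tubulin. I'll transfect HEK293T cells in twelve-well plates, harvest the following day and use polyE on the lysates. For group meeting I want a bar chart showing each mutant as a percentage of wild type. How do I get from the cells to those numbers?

What matters most is which bands I count. PolyE will pick up an unidentified band between α- and β-tubulin, and it lingers with R601E and I594W even when tubulin glutamylation is far lower. One big box could give a poor enzyme a respectable bar. So could assuming that the band just under α is β.

I need four reference lanes on each gel: empty vector, wild type, dead E441G and binding-defective I594W. I'll use FLAG to check that enzyme levels are similar.

I'll pour my own gels. The resolving layer is 10%, from a 40% acrylamide stock containing 0.54% w/v bis, with 375 mM Tris-HCl at pH 9 and 0.1% SDS (Sigma L5750). The stack is 3.5%, with 125 mM Tris-HCl at pH 6.8 and 0.1% SDS. The tank gets 50 mM Tris-HCl, 384 mM glycine and 0.1% SDS, and the run takes 80 minutes at 150 V.

Besides polyE, I must probe with anti-α and anti-β so that neither position is a guess. Then I'll draw three boxes per lane.

I'll read I594W first. Its α and β signals should be faint, though perhaps still visible, with the middle band remaining. If it looks like wild type, I go back to my band labels and the FLAG blot. If there is no middle band, it could be overlapping a subunit, so I need to see both α and β weaken before believing either.

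Could I just subtract the negative controls? That would deal with a middle band that is equally dark in empty vector and E441G, which is plain background. It won't remove one that depends on active TTLL11. If the tubulin antibodies light it up, it may be a minor form of tubulin, but it still gets its own column.

For each bar, I'll add the α and β polyE values, divide by the loading signal, divide by the same ratio for wild type on that membrane, and multiply by 100. The middle band stays out of the sum.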